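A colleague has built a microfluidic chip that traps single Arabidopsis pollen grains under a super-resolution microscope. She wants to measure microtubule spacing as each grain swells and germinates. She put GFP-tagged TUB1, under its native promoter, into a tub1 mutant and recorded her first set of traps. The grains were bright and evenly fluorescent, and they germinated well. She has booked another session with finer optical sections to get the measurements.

**Review:** Change the reporter before rebooking. Tagged tubulins remain largely diffuse in Arabidopsis grains, even with native promoters in matching mutants, so finer sections are unlikely to help. EB1 fusions also fail. Transform wild type with LAT52::mEGFP-MBD, an N-terminally tagged MAP4 microtubule-binding domain. Keep a moderate expresser showing filaments in both grains and tubes, exclude excess bundling against anti-β-tubulin staining, and confirm normal germination, growth and fertility. Reports from different labs are mixed, so verify the labelling inside the chip before measuring any spacing.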